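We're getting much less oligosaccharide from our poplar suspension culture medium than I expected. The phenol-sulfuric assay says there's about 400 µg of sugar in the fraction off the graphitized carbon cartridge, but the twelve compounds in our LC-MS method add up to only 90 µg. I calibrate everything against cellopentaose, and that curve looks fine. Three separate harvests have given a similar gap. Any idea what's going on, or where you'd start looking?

I'd suspect the cellopentaose calibration first. A good curve only validates cellopentaose, and electrospray response can differ severalfold with size, branching and charge. These are the causes I'd consider, likeliest first:

1. Your compounds respond more weakly than the standard. Check for uncounted adducts and doubly charged ions, then calibrate with one standard per structural class. Spike cellopentaose into the fraction too, and dilute if low recovery reveals suppression.
2. Much of the sugar lies outside your twelve targets. Look for residual medium sucrose and for acetylated, oxidized or longer oligosaccharides by full-scan MS or HPAEC-PAD. Secreted polysaccharide is easily missed, so also assay both sides of a 10 kDa filter, prerinsed to remove glycerol. Extend the method or cleanup accordingly.
3. The 400 µg is too high. Color yield varies between sugars, and cellulose lint reacts too. Run a cartridge blank and use a standard mixture matching your composition.

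The most informative first experiment is to hydrolyze an aliquot in 2 M TFA at 120 °C for an hour and quantify the monosaccharides alongside an unhydrolyzed aliquot. A total near 400 µg means LC-MS is undercounting, while one near 90 µg implicates the color assay. Mostly glucose suggests medium carryover or glucan, whereas plentiful xylose, arabinose, galactose or galacturonic acid indicates wall material.

Meanwhile, report your values as cellopentaose equivalents.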